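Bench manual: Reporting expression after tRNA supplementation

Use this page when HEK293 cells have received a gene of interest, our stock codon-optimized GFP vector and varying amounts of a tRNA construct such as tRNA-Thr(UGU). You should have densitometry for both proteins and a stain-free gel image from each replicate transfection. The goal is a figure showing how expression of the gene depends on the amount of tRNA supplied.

1. Divide the target band by total lane protein. Dividing by GFP can understate the response, because scarce tRNA-Thr(UGU) can raise GFP that contains almost none of its codon.
2. Divide by the matching zero-dose value to obtain fold change.
3. Process and plot GFP identically, because decoding rules cannot certify a control. Accept it as a normalizer only if it stays constant.
4. Average the replicates, since lane protein ignores transfection efficiency.
5. Recheck GFP for each new tRNA or cell line, since the effect is not known to be general.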